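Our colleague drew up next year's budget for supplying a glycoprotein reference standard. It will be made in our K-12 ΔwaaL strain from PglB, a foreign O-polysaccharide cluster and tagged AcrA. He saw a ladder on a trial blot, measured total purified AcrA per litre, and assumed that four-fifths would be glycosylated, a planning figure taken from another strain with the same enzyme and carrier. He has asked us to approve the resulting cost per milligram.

The cost cannot be approved until conversion is measured in our strain. K-12 keeps most of its O-antigen cluster after waaL is removed. Some systems tolerate those genes well, while others lose most of their potential product, so a borrowed figure could make the budget wrong severalfold.

He should quantify an unsaturated anti-tag blot as G/(G+U), with G the full ladder and U the bare AcrA, both corrected for background. Glycan antiserum and a PglB-negative sample will authenticate the ladder.

A high value means the host can stay. A low one calls for confirming glycan synthesis in a ligase-positive strain and then trying a lambda Red deletion of wbbH through wbbL, with the marker excised and wecA and precursor genes intact. Its benefit is known for PglL with Klebsiella O2 but untested here, and our pathway might need a deleted enzyme. He must therefore compare hosts using identical plasmids and induction. Should conversion remain low, he should check glycan supply and PglB expression.

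The revised budget should rest on purified conjugate sugar per litre from whichever host we adopt.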